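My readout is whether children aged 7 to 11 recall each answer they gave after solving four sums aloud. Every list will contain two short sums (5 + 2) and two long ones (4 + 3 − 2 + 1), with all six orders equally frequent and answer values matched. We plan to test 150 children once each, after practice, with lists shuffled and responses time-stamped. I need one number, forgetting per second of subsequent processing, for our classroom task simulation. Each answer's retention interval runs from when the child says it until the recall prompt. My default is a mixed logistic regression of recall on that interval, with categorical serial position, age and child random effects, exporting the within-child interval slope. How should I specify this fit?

For that slope to mean forgetting per second, answers with longer intervals have to be otherwise comparable. You've matched answer values, serial position covers primacy and recency, and centring within child removes stable differences in speed. That leaves the balanced orders, which sound as though they handle everything else, so let's see what actually moves the interval.

At position one, a short sum is always followed by two long sums and a short one, while a long sum is followed by one long and two short. So the longer interval always belongs to an answer from a short sum. If working harder for an answer changes how well it's encoded, that goes straight into your slope.

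Could we just add the item's own sum length? Positions two and three would still give us variation. But at a given position and own length, one more long sum afterwards means exactly one fewer beforehand. Earlier processing could plausibly matter too, through fatigue or the state of the answers already held. And we can't adjust for both, because earlier, own and later long sums always total two.

The time stamps would let that model run, since durations vary within sum type. But the slope would then rest on hesitations, which might reflect difficulty, lapses or even rehearsal. I wouldn't export that as the cost of a second's processing.

Since you haven't tested anyone yet, I'd change the lists. Make each position independently short or long, using all sixteen sequences equally often. Then fit your mixed logistic model with the within-child interval, categorical position, age, own sum length and number of preceding long sums, plus child intercepts and interval slopes as random effects. Export the interval coefficient from that design, in log-odds of recall per second.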